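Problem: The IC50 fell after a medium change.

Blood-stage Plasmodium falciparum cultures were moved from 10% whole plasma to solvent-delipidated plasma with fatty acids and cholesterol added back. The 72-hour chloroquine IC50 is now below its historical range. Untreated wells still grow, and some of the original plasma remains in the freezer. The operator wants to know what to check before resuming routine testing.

With fosmidomycin, a roughly threefold fall would be expected. That drug blocks isoprenoid synthesis, and even 10% plasma offers enough salvageable lipid, probably geranylgeraniol, to soften the block. Some salvage continues in delipidated plasma and in lipid-rich albumin medium.

The drug here is chloroquine, which disrupts heme detoxification. Prenols do not bypass that action, so follow the normal checks for a shifted assay.

1. Prepare fresh drug dilutions from a verified stock.
2. Check medium pH and gassing, because chloroquine uptake depends on pH.
3. Confirm that the extracted plasma was thoroughly dialyzed, since residual solvent can stress parasites.
4. Match hematocrit, starting parasitemia and parasite stage.
5. Run both media together over the usual dilution range, normalize each to its own untreated wells, and calculate the IC50 ratio across independent repeats.

If the difference disappears, resume testing. If it persists with healthy controls, establish a separate reference range for the new medium. There is no need for a geranylgeraniol arm or a prenol kinase knockout.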